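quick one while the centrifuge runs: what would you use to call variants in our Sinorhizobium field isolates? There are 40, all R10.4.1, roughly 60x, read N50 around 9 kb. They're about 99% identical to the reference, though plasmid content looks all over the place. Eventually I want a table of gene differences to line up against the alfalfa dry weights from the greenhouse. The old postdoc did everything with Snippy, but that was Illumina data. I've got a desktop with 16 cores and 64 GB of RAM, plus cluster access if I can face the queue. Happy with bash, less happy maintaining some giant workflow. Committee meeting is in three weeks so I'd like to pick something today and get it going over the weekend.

I'd assemble each isolate with Flye and compare the assemblies. You want gene differences, and with such variable plasmids, calling against one reference would miss much of what matters.

Use --nano-hq, polish with Medaka using --bacteria, and annotate with Bakta. Then run Panaroo for the gene presence/absence table, using sensitive mode so rare plasmid genes survive. A bash loop running two isolates at a time on eight threads each should roughly fit the weekend on your desktop. Download the Bakta database and take one isolate all the way through today. For S. meliloti, expect about 6.7 to 7.5 Mb, including the chromosome, pSymA and pSymB.

For SNPs, give the polished assemblies to Snippy with --ctgs, then run snippy-core and IQ-TREE. If you later need read-level evidence for particular alleles, use Clair3 with the model matching your basecaller, plus --include_all_ctgs and --haploid_precise.

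Test genes against mean dry weight per isolate with pyseer, correcting for relatedness. Forty isolates will only reveal large effects, and genes on one plasmid will tend to score together, so present hits as candidates. For the committee, a tree with dry weights and plasmid content alongside makes a good figure even if nothing reaches significance.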